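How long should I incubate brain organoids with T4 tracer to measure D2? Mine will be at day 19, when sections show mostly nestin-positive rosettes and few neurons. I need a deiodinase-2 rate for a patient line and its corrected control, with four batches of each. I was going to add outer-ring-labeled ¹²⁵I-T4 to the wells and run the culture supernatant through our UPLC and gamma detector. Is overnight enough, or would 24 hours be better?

Either could leave you with no T3 peak despite active D2. At this stage, sonicate the organoids and extract the complete reaction. Culture supernatant reveals only T3 that escapes the tissue intact. Precursors might hold on to it, though that explanation has not been tested, and their deiodinase-3 (D3) can break it down.

Pilot these starting conditions:

1. Clean up the tracer on LH-20 that morning.
2. Rinse several pools from each batch in cold PBS. Harvest both lines at exactly the same age, since activity can rise severalfold within days.
3. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Set some aside for a protein assay, then bring the rest to 20 mM dithiothreitol.
4. Make 200 µL reactions in that buffer with 50–100 µg protein, about 100,000 cpm tracer and one fixed T4 concentration of 1–2 nM. Add 10 nM unlabeled T3, which competes for D3 and protects your labeled product.
5. Hold at 37°C for 1–3 hours, including tubes without tissue.
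6. Stop with 400 µL cold methanol, spin, dilute the supernatant with 20 mM ammonium acetate, and inject.

Your rate in pmol/mg/h is 2 × (sample T3 count fraction − blank T3 count fraction) × total pmol T4 ÷ (mg protein × hours). The 2 covers label that leaves as iodide. Average the pools so that each batch counts once.

Confirm linearity with time and protein, and keep T4 consumption below 20%. Expect similar gains in labeled iodide and T3, and raise the unlabeled T3 if you see T2 or reverse T3. To verify that the enzyme is D2, check that 100 nM unlabeled T4 suppresses tracer conversion while 1 mM propylthiouracil mostly spares it.

Describe any difference between the lines as one of enzyme capacity, because production in living cells may differ.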